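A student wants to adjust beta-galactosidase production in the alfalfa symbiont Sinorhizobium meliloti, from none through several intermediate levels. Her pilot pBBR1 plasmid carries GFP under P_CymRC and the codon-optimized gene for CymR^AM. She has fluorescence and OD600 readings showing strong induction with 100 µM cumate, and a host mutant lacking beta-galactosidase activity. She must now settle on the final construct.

**1. Should she simply replace GFP with her enzyme?**

No. Strong induction says little about the off state. CymR^AM carries S110G and A171V, which increase leak and narrow the titration range on pBBR1 in E. coli and Burkholderia. She should restore both Ser110 and Ala171 while retaining P_CymRC and the codon-optimized gene. This version is called CymR^GV.

**2. How can she tell whether this helps in her organism?**

The evidence covers only two species and one backbone, so she should compare CymR^GV, evolved and canonical circuits on her own plasmid. After checking that her host does not degrade cumate, she should test solvent alone and a few micromolar to about 200 µM, going higher if output keeps rising. Using (fluorescence − blank fluorescence)/(OD600 − blank OD600), she should assess baseline, maximum and graded range separately.

**3. Would dark uninduced cells prove that expression is off?**

They would not, because GFP can miss meaningful leak. She should run a western blot, then compare uninduced enzyme product with that of the enzyme-free mutant. If the remainder matters, she should try single-copy integration and retest.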